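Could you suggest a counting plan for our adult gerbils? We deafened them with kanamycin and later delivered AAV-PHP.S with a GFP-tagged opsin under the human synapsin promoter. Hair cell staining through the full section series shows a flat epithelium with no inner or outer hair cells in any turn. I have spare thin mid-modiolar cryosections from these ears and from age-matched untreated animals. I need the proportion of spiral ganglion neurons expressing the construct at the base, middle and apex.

Your existing cryosections will do the job. Extra preparation becomes necessary when inner hair cells are present, because the synapsin promoter does not keep this vector from labelling them. Thin sections sample those cells poorly, and one would cut roughly 220 µm sections perpendicular to the modiolus to view them in rows. Your ears have no hair cells left, so go ahead with a standard ganglion count.

1. Choose several sections per ear at regular intervals, far enough apart that no neuron appears twice. Make the selection before looking at GFP.
2. Stain for GFP and parvalbumin with your normal cryosection protocol, and add a nuclear stain. Process the untreated tissue in the same batch.
3. Image Rosenthal's canal in the basal, middle and apical turns, holding the microscope settings constant and avoiding saturation.
4. With the GFP channel hidden, outline the canal and mark every parvalbumin-positive cell body with a visible nucleus.
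5. Set a GFP cutoff from the untreated ganglia and apply it to all marked neurons. Include the cell edge in the measurement, since the opsin is a membrane protein.
6. Divide positive neurons by all counted neurons in each turn. This is the proportion you asked for.
7. Convert the counts to densities, using identical section thickness and counting rules throughout. Total density divided by untreated density gives survival, while positive density divided by untreated density gives yield.
8. Summarise each turn across animals, treating each animal as one replicate.

Show the densities beside the percentages, since a depleted ganglion can have a high labelled fraction and few expressing cells. Any loss relative to untreated animals will combine the effects of deafening and delivery. Describe your result as transduction among surviving neurons. Should you later want to assess glial expression, add a glial marker.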